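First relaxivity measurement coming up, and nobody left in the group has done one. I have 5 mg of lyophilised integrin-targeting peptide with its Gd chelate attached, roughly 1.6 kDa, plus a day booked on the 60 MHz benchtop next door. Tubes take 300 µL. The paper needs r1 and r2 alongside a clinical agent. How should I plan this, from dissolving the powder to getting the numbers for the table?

Measure T1 and T2 on a dilution series at 37 °C, with concentrations based on Gd by ICP, since the powder includes water and counterions. Your 5 mg is nominally 3.1 µmol, which is plenty.

- Beforehand, dissolve it in 1 mL of water for roughly 3 mM. Check for free Gd with xylenol orange, and send triplicate 20 µL aliquots for acid digestion and ICP.
- Prepare 300 µL each of 0.02, 0.05, 0.1, 0.2, 0.5, 1 and 2 mM in HEPES-buffered saline at pH 7.4, plus replicate blanks, keeping the final buffer strength constant. Make the lowest three from a tenfold diluted stock. With independent duplicates up to 0.5 mM, this uses about half your stock.
- Make a matching gadoterate series and run it first. An r1 near 3 mM⁻¹ s⁻¹ shows your method works.
- Prewarm tubes for 15 minutes, and have the instrument's owner help with tuning and pulse calibration.
- Measure T1 by inversion recovery, with ten or more delays and a recycle time of at least five T1, about 20 seconds for blanks.
- Measure T2 by CPMG, with about 1–2 ms echo spacing and enough echoes to reach baseline.

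Plot 1/T1 and 1/T2 in s⁻¹ against Gd in mM as you go, so you can remake outliers. Also calculate (rate minus blank rate)/[Gd] for each tube, because some peptide chelates self-associate when concentrated, raising relaxivity. If those values are constant, the slopes are r1 and r2. If they rise, tabulate the dilute values with their concentrations and show the curve. Rescale once the ICP arrives, and report with uncertainties, field (1.41 T), temperature and buffer.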